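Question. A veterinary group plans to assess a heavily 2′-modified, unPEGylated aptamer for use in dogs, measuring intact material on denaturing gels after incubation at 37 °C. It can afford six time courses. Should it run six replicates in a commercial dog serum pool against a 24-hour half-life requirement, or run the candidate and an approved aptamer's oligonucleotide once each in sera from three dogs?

Model answer. The first design lets one batch represent a whole class of material. Batches can differ in properties that no specification covers, and replication within one cannot expose this. In plant research, a premixed medium containing citrate can make a mutant look low in zinc although it looks normal on the standard recipe.

Here the uncontrolled property is nuclease activity. An aggressive pool could reject a useful aptamer six times over, while a weak one could approve a fragile molecule just as consistently. In human sera, half-lives of modified aptamers can span more than tenfold, taking even an approved drug's oligonucleotide across a 24-hour cutoff. Similar variation among dogs is plausible but needs testing.

The second design provides that test. Keep the sera separate and unheated before use, choose pegaptanib's unPEGylated oligonucleotide as the reference, and sample from 5 minutes to 24 hours. Divide the candidate's half-life by the reference's in each serum, look for a ratio of at least one in the most reactive, and repeat close calls.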